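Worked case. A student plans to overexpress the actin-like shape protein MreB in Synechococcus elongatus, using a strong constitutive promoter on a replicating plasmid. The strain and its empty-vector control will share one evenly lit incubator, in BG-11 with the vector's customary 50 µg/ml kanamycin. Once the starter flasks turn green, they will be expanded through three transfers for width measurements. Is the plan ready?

Unequal lighting is the familiar objection to such comparisons, but the evenly lit incubator answers it. Less conspicuous is the assumption that a dose suited to the backbone also suits a construct encoding a dosage-sensitive protein. Where plasmid numbers vary among cells, stringent selection probably favors those with the most, and so can force expression beyond what is survivable.

In this case kanamycin might push MreB high enough to disrupt wall growth. The student could lose the cultures during expansion and dismiss a usable construct. This remains a suspicion for Synechococcus, but wild-type Fremyella diplosiphon overexpressing the shape regulator BolA sustains only 3.5 µg/ml, against 50 with empty vector.

The plan should therefore allow for a working dose around a tenth of the customary one. A green starter is insufficient evidence, since initial growth can overestimate that dose roughly fourfold. The student should begin near 3.3 µg/ml and test twofold dilutions from 50 to about 1.6 µg/ml, with plasmid-free cells in parallel. Every culture should pass through several transfers, with a sample pelleted at each to look for blue supernatant from lysed cells. Expansion can proceed at a dose that repeatedly gives intact, plasmid-bearing cells, once an immunoblot shows more MreB than in the control grown at that concentration.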